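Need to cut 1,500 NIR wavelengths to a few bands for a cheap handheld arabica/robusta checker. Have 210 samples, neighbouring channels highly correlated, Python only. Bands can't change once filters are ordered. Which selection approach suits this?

I'd use forward interval selection on simulated filter bands, with LDA or PLS-DA as the classifier, and resample to see which bands keep winning. Selecting whole bands handles the correlated neighbours and matches what your hardware will measure.

1. Restrict the range to your detector. Silicon stops near 1,100 nm and standard InGaAs near 1,700 nm. Avoid the water bands around 1,450 and 1,940 nm, which track moisture.
2. Simulate filters you can buy. Weight the reflectance spectra by each transmission curve, typically 10 to 50 nm wide, and by lamp and detector response, before converting to absorbance.
3. Use only preprocessing the handheld can reproduce, such as band ratios. Full-spectrum SNV or derivatives rely on channels you won't have.
4. Set aside about 40 samples as whole lots. On the rest, put scikit-learn's SequentialFeatureSelector and shrinkage LDA in a Pipeline, evaluated with StratifiedGroupKFold by lot, so selection never sees the outer test fold.
5. Compare two to eight bands and take the smallest number within one standard error of the best.
6. Repeat selection on about 200 subsamples of lots, counting wins by spectral region. Check the recurring regions together as a set, since they may be redundant. Lipid bands near 1,210 or 1,720 nm would be reassuring, as arabica contains more oil.
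7. Add realistic noise and shift band centres by the supplier's tolerance. Freeze a set that survives this, then test it once on the held-out samples.

If you have only 30 or so candidate filters, an exhaustive search of three- or four-band combinations is feasible and catches pairs that forward selection misses. If you need blend percentages, use PLS regression and include known mixtures.

Before the full order, prototype with one set of filters plus a spare band or two, using new coffees across your expected roasts and grinds. Interference filters shift to shorter wavelengths when light arrives at an angle, so test in the real housing.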